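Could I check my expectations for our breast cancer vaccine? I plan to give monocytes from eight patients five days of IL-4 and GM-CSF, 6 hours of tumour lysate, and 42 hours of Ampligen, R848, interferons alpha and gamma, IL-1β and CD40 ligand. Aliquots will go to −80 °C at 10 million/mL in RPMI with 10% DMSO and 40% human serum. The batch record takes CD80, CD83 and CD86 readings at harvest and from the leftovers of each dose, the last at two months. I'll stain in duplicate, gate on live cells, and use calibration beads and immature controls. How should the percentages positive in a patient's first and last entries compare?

Your first entry describes fresh cells and your last describes thawed ones, so the comparison turns on what happens in between. After 42 hours in that cocktail, all three markers should be well established. Residual cytokines and agonists cannot drive further maturation in frozen cells, and the serum mainly protects them, while also reducing Fc-mediated background staining.

Storage at −80 °C is less stable than liquid nitrogen, and freezing and thawing will kill some cells. To shift your percentages, though, the loss must be selective, since you gate on live cells. As a rough illustration, if 80% start positive and you lose a quarter of those but none of the negatives, you still read 75%. Such lopsided loss is unlikely over two months in 10% DMSO and 40% serum. The same arithmetic applies to cells sticking to the vial or syringe.

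The leftovers might also sit in DMSO while the dose is given. Prolonged warm exposure injures cells, and CD83 is the marker most likely to decline through internalisation or shedding. However, a substantial loss from living cells would probably take hours, and a modest drop in brightness leaves most of them above the gate. Washing and staining promptly keeps this small.

I would expect each patient's first and last percentages to be about the same, roughly within five to ten points, with CD80 and CD86 staying high and CD83 a little more variable. Any cost of storage is more likely to appear in viability and live-cell recovery, so record those alongside the markers.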